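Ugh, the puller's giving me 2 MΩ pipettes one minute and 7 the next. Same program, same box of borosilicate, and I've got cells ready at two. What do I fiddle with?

Leave the program alone for now and check how the glass is sitting. That much scatter usually means slipping glass or inconsistent heating. Assuming it's a Sutter-style horizontal puller, seat the capillary in both grooves, tighten the clamps evenly, and brush out any glass fragments. Make sure both carriages slide freely.

Next, with the filament cool, check that the glass runs through its center without touching. Look for sagging, thinning, stuck glass or loose mounting screws. Run a ramp test on two or three fresh capillaries. The values should agree within a few units. If they jump around, suspect the filament or its connections. If they agree but have shifted from the usual value, adjust the heat by the same amount. Replace a visibly damaged filament now and rerun the ramp before pulling, so you don't burn out the new one.

Then pull five pairs with the lid closed, leaving a minute or two between pulls because the jaws warm up, and watch the loop count. If it flips between, say, four and five, your program is on a boundary, which could easily give you 2 and 7 MΩ. Change velocity a unit or two at a time to find the range giving your usual count, then use the middle. Lower velocity gives more loops. If the count is steady but the tips still vary, check the air supply and replace the desiccant if it's spent.

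On a vertical two-stage puller, check the coil centering, weights and first-pull stop instead, then adjust only the second heat. More heat gives smaller tips.

If it's still misbehaving by one o'clock, pull twenty, sort them under the microscope, and test a few to calibrate your eye. Err on the large side, since you can fire-polish a 2 MΩ tip to 3 or 4, and keep them covered until the cells are ready.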